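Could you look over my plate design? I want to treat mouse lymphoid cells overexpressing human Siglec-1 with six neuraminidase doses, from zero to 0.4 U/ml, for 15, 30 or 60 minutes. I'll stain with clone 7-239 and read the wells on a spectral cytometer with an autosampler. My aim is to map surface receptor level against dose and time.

The standard analysis would plot 7-239 intensity as receptor level, but your treatment changes how well that antibody binds. On these cells, neuraminidase raises 7-239 staining while clone 7D2 increases only marginally. Even a smooth dependence on dose and time would therefore fail to establish upregulation, and spectral unmixing cannot correct this.

Include a buffer control at every time point. After treatment, wash the cells cold and divide each well three ways, for 7D2, 7-239 and the lectin MAL-II. Keeping the antibodies apart excludes interference, and declining MAL-II binding verifies digestion. Stain for 30 minutes at 4 °C.

Subtract background, divide each median by its time-matched control, and plot the two clones together. Extra receptor could explain an increase they share, but not the distance between their curves. A shallow 7D2 rise might itself come from easier binding, so use surface biotinylation and immunoblotting if that small change matters to you.

Build your map from 7D2, label it as approximate abundance, and present the 7-239 curves as antibody binding.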